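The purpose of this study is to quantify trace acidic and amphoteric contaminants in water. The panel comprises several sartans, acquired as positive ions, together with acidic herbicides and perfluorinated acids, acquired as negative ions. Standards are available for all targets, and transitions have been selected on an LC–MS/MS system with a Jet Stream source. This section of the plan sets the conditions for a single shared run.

The customary additive, 0.1% formic acid, can forfeit about nine tenths of the attainable sartan signal. We will instead begin with 1 mM ammonium fluoride, expecting roughly tenfold higher [M+H]+ response for most sartans. The negative-mode acids should change only modestly, so the sartans will govern the choice. Since this expectation comes from one laboratory and source design, we will inject replicate 5 ng/mL standards under both conditions, flushing between them and confirming linearity. Each compound's gain will be its mean area with fluoride divided by its mean area with formic acid.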